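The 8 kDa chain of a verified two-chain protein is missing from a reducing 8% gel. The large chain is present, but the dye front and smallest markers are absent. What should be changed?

The 8 kDa chain has almost certainly run off the bottom, along with the dye front and small markers. Change to a 16% Tris-Tricine gel and stop while the dye is still on it. A shorter run on 8% will not be enough, because a chain this small travels with the front.

1. Use a ladder reaching 2 to 3 kDa. Run at about 30 V through the stack, then 100 to 150 V. A 12% Bis-Tris gel with MES buffer is a good precast alternative.
2. Load 5 to 10 µg, freshly reduced with 50 mM DTT. Staining follows mass, so an 8 kDa chain in a 100 kDa protein gives only about 8% of the signal.
3. Fix before Coomassie staining and keep destaining brief, since small chains can wash out.
4. If blotting, use 0.2 µm PVDF, 20% methanol and a short transfer, starting around 30 minutes at 100 V in a cooled tank.

Run a nonreduced sample too, a few lanes away from the DTT. If the chains are disulfide linked, the small band should appear only on reduction. Should it remain invisible with the small markers now present, fix with 5% glutaraldehyde to retain it or use silver stain for sensitivity. Keep the 8% gel for examining the large chain.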